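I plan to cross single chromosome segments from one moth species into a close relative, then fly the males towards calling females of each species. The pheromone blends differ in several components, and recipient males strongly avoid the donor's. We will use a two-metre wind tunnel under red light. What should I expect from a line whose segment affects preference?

Your test sets one partial change against a full-strength stimulus. Where a response has capacity to spare, losing some of it changes little that you can see. A weak Borrelia mutant, for instance, can equal its parent in immunodeficient mice, probably because both near a maximum burden, yet trail badly at a smaller dose.

The donor blend could be your excessive dose. A male who tolerates one component may still be stopped by the others, so I suspect that an important line could show no approaches and pass for ordinary. That happens in fruit flies, but your moths need their own check.

Pilot F1 females beside both pure species. Look for a blend that retains donor components and draws occasional approaches, and confirm that males with the whole donor chromosome favour it. If it qualifies, screen with F1 and recipient females in equal numbers. Segment carriers may respond less to everything, so measure preference as the difference between those targets within each line.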